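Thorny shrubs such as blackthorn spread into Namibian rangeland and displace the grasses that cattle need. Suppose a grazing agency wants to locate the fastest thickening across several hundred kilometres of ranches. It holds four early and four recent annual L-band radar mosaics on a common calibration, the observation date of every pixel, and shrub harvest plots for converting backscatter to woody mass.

Compare every early year with every recent year, and give less weight to years whose satellite paths produce locally abnormal change. Otherwise, a strip imaged in wetter conditions in a recent year can pass for shrub growth. Correcting for rainfall may not erase it, probably in part because the supplier has already altered path brightness.

Express the 16 comparisons as percentage change per year in linear power, on hectare cells. Separate path combinations by days elapsed, within windows spanning at least three or four paths. Describe each combination by its lower and upper quartiles and the proportion of woody cells exceeding the median of all comparisons. Flag it when any measure lies outside the window's 10th–90th percentile range. Move the window a third at a time, rejecting areas from a comparison by majority vote.

A year retaining three comparisons at a pixel receives weight three in its period's mean backscatter and date. Difference the resulting biomass estimates and divide by the interval.

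These settings come from one woodland region, and its 10 Mg C/ha definition of woody cells may exclude much shrubland. Test alternatives against stands known to be stable.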